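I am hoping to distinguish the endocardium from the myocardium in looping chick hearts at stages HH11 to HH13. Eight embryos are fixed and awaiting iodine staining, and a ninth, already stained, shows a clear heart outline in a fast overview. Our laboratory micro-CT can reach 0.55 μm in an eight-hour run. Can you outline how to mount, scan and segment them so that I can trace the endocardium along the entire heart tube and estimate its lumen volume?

A submicron reconstruction is assembled from projections collected over hours, with the embryo very near the source. It assumes that the anatomy stays constant, but radiant heat reaches the tissue throughout. The endocardium, being one cell thick, can fade, blur or collapse. Waiting longer before starting does not end the heating, and registering projections does not undo collapse. Your priority is therefore to reflect that heat away with Mylar.

1. Record the hearts by confocal microscopy before contrast staining. The stain's high osmolarity may contribute to shrinkage, and CT alone will underestimate lumen volume.

2. Lower each stained embryo into a plastic straw, about 4 mm wide, filled with just-melted cocoa butter. Let it solidify to provide support and seal in moisture.

3. Enclose the embryo's part of the straw in reflective Mylar, starting with a few neat layers. These cost very little X-ray signal. Keep the fastening out of view, and confirm that the wrap clears the source at every angle.

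4. Give the assembly time to stabilise. Capture a projection, wait several minutes, and repeat without rotating. If features keep shifting, increase the layers or the source distance.

5. Use 0.5–0.6 μm for the heart. Cover a whole embryo at around 1.5 μm, or by stitching.

6. Start segmentation with intensity alone. The butter forms a smooth backdrop at this resolution despite its crystallinity, although strong phase contrast could change that. Add cleanup only for voids or texture that are really present.

7. Confirm that the endocardium is distinct and uninterrupted, and establish its identity with histology. Compare the lumen with your confocal images however sharp it looks.

This mounting can resolve early chick endocardium, but the film's contribution has not been well quantified. Use your ninth embryo to gauge it, scanning wrapped before unwrapped because any heat damage may be permanent.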